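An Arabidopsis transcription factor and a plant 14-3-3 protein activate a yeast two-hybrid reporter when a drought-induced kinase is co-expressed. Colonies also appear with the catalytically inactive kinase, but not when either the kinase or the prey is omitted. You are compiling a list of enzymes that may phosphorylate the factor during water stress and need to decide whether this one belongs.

A growth reporter can be fully switched on by a kinase that physically links the partners, even if that kinase also phosphorylates the bait. Keep this hit as undetermined. Express the factor with active kinase, inactive kinase or empty vector at comparable levels in mammalian cells, or adapt the test to protoplasts. Measure phosphoprotein stain per total protein in the immunoprecipitated factor, and the fraction captured by immobilized 14-3-3. List the kinase as a candidate if its active form raises both above both controls, beyond replicate variation.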